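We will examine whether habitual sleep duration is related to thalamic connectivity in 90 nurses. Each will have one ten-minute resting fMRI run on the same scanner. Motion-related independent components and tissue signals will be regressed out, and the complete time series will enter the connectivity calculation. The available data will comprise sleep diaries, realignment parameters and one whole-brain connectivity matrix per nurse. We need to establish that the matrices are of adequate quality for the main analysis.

Residual motion will be assessed with the standard check against mean framewise displacement. Additional tests of frames removed and proportion retained are needed when scans are scrubbed, because the motion average then omits the worst moments and participants lose unequal amounts of data. Our pipeline uses each complete run, so the average covers all movement and every nurse has the same retention. Those tests do not apply.

We will correlate mean displacement with each connection across nurses, then repeatedly permute the displacement values to form a null distribution. The data will be accepted if the observed and null densities share more than 95% of their area.

Otherwise, we will review denoising, inspect individual scans and repeat the check. Grounds for exclusion will be image corruption, irreparable normalisation failure, or motion more than three interquartile ranges above the upper quartile. Decisions will be final before the diaries are analysed, and overlap will be reported before and after exclusions. Meeting this conventional threshold will indicate little widespread linear dependence on motion, without certifying each thalamic connection.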